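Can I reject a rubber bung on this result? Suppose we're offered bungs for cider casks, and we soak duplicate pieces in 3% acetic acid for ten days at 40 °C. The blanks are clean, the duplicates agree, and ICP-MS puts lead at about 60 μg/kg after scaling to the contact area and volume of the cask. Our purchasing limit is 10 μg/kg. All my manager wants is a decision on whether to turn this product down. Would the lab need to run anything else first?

Reject the bungs, with no further testing. Lead at six times your limit, with clean blanks and matching duplicates, answers your manager's question. You have also scaled the figure to the cask, so you are comparing the right quantity with the limit.

An acid soak can mislead when it is used to approve an elastomer for alcoholic drinks or dairy foods. Over ten days at 40 °C, some elastomers give up far more lead or nickel to 50% ethanol than to 3% acetic acid, and a comfortable pass in acid can sit alongside a failure in ethanol. Had your bungs passed, you would have needed both liquids, each with blanks, before accepting them for cider.

But each element is judged by the higher of its two results, and yours is already too high in acid. A lower ethanol reading would leave the deciding figure at 60 μg/kg, and a higher one would only enlarge the failure. Send your manager the lead result, the test conditions and the limit, and turn the product down.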